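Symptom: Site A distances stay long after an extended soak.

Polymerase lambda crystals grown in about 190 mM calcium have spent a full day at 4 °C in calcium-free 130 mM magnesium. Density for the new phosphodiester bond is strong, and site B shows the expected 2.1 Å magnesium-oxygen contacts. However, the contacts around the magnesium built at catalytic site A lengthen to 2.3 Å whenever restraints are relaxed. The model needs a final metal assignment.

Likely cause: Calcium from growth may still occupy about three-quarters of A. Neither replacement at B nor bond formation during the soak proves that it left. Substituting sodium would fit the distances but leave calcium's extra electrons unexplained.

Fix: Try overlapping calcium and magnesium first, beginning at occupancies of 0.7 and 0.3. Refine with the sum limited to one and B-factors resembling the ligands'.

Check: This proportion is not well established across conditions. Test other initial values and seek an anomalous peak. Without excess scattering, a lighter ion is acceptable.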